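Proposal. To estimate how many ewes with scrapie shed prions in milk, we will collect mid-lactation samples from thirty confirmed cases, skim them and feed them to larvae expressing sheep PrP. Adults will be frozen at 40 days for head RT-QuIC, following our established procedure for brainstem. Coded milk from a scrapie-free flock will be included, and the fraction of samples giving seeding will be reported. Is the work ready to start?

Review. Not quite, because the procedure earned its reputation on a different specimen. Sensitivity belongs to a method and a material together. If the new material holds less of the target, or a form that behaves differently, real positives get counted as negatives. For milk, that would push the shedding estimate down, possibly to zero, and freezing the flies unobserved would discard other evidence.

I can't say that milk will fail, but blood sets a precedent. In deer PrP flies, brain from infected animals produces seeding and illness, whereas their blood produces earlier death and faster climbing decline without detectable seeding. Limited evidence suggests the same for sheep plasma, and the explanation remains open.

Please run a pilot that measures both. Feed milk from several cases and uninfected ewes to PrP flies and to non-PrP flies with the same driver. Add buffer, and infected and uninfected plasma as reference samples. Test climbing repeatedly in three groups of 15 age-matched, mated females, record deaths three times weekly, and use spare flies for RT-QuIC. If milk acts like blood, case samples should accelerate decline in PrP flies alone, without seeding. In that event, base the survey on this phenotype against matched uninfected milk, and report its positives as presumptive regardless of RT-QuIC.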